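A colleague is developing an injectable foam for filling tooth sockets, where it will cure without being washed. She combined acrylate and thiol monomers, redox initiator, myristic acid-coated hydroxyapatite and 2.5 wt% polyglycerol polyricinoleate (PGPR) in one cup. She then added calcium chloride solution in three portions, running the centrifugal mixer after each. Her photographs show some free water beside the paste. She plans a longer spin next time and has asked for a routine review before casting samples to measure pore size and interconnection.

A longer spin is unlikely to help. The change that matters most is to hold back the PGPR until just before the last water portion. Premixed with particles, it can prevent a stable emulsion, probably by altering their wettability. Added after all the water, so small a dose can leave the pores closed. In between, most particles are thought to be anchored already, while the remaining water gives the surfactant fresh interface. She should also shake, because centrifugal mixing may fail to emulsify a particle system.

Her next batch should go as follows.

1. Use a thin oil phase, about 6–7 cP, and sieved particles near 50 nm. Confirm a coating coverage of 17–38 µmol/m², calculated as fractional thermogravimetric loss at 200–600 °C divided by the product of the acid's molar mass and the particles' specific surface area.
2. Disperse initiator and 8.5 wt% particles in the monomers without PGPR. The centrifugal mixer suits this step, at 2,500 rpm for 2.5 minutes.
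3. Dilute the PGPR, at 2.5 wt% of monomer, with an equal mass of thiol taken from the recipe.
4. Measure 1% w/v calcium chloride to make about 68% of the total volume, and divide it in three.
5. Add two portions, shaking each in by hand in 25-second bursts.
6. Add the diluted PGPR.
7. Add the last portion, shake until uniform, and cure.

A stable emulsion can still cure closed, so she should look for windows between pores by electron microscopy of fractured foam. She should also confirm surface mineral with alizarin red and test cells on unextracted samples.

The evidence for this timing is qualitative and comes from one redox-cured system, and other labs' results are mixed. She should compare early, intermediate and final addition at one dose before casting the full set.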